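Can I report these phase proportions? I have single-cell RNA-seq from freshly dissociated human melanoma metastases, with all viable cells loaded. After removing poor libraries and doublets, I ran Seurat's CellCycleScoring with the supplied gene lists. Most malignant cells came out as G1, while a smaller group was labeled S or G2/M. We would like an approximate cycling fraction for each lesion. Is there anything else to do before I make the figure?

A hasty answer that dismissed your G1 majority as an artifact would throw away a reasonable result.

That worry belongs to cells unlike the human tumors behind the default markers. In purified S-phase mouse embryonic stem cells scored alone, most cells can be called G1, with the few S and G2/M calls marking early and late S. Species or cell-type mismatch is the suspected cause, and ordering such cells calls for markers derived against genome replication measured in the same cells.

Your cells are human melanoma, the very material these lists came from. Many cells in a tumor are not dividing, so go ahead as usual.

1. Normalize the filtered counts with NormalizeData, and confirm that most genes in both lists are present in your matrix.
2. Score the malignant cells from all lesions together, so that they share control genes. Use `obj <- CellCycleScoring(obj, s.features = cc.genes.updated.2019$s.genes, g2m.features = cc.genes.updated.2019$g2m.genes)`.
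3. Read the Phase column. A cell is labeled G1 when both scores are negative, and otherwise takes the phase with the higher score.
4. Make the routine expression plots. PCNA and MCM genes should be enriched among S calls, and TOP2A and PLK1 among G2/M calls. Check also that the labels do not simply follow library quality.
5. For each lesion, divide the number of malignant cells labeled S or G2/M by the total number of malignant cells. Show the cell counts alongside, and treat patients as the biological replicates in any comparison.
6. Label the remaining group G0/G1, because the scores do not separate resting cells from G1 cells.

State in the legend that these fractions are estimates from expression, since cells with scores near zero can fall on either side. You do not need paired DNA sequencing or new markers for this figure.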